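Dear student,

A structural biologist who sees a cross-linked complex split on a native gel naturally assumes that the batch is ruined. Yet after treatment with DSSO it may be whole in solution. Possibly the reagent loosens an interface that it fails to bridge, and the run itself pulls the pieces apart.

Likewise, someone separating ribosomal subunits with EDTA expects each protein to travel with its subunit. But withdrawing magnesium slackens the RNA and frees some proteins, so a true component can look like a bystander. In both cases, handling breaks a connection that was there at the start. Keep that in mind for your project.

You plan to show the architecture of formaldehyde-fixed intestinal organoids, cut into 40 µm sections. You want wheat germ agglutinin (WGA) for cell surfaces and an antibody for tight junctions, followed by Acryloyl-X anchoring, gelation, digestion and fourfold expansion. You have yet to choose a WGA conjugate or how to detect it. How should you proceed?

Your gel run or EDTA is the digestion and washing, and your endangered connection is the one holding WGA in place. Acryloyl-X needs amines, and WGA carries few lysines, which probably explains why it can be poorly retained in brain. I suspect the same in organoids, where you might see crisp junctions on cells that seem to have lost their coating.

Don't take comfort from bright staining or from antibody retention figures. Those biochemists can look at another fraction or try another separation, but your washed-out label would leave no map, so record its position beforehand.

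Order biotinylated WGA and try 5–20 µg/mL overnight. Wash, then give it acrylamide-modified streptavidin at 10–20 µg/mL overnight, keeping free biotin away, and wash again. The streptavidin will copolymerize when you gel. After digesting and removing the protease, apply about 1 µM biotin-coupled fluorophore overnight. Experience differs among labs, so expand a direct-WGA section and a no-WGA section alongside, and choose your exposures from those gels.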